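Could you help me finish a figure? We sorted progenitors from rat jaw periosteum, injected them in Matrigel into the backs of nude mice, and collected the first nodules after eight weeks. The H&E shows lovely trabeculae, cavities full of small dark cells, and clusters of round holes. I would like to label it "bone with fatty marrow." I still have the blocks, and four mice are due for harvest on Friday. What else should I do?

Hold the label, because leftover Matrigel can probably mimic fat even this late. Stain your blocks for perilipin, and freeze tissue on Friday for Oil Red O, since paraffin processing strips lipid. Include identically processed fat as a control. Label holes as adipocytes only if they have perilipin-positive rims supported by lipid staining. If both tests are negative, write "non-adipocytic spaces, probably residual matrix." The dark cells could be inflammatory, so check against native marrow for megakaryocytes, sinusoids and mixed blood precursors, and run fresh tissue through a progenitor flow panel before writing "marrow-like."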